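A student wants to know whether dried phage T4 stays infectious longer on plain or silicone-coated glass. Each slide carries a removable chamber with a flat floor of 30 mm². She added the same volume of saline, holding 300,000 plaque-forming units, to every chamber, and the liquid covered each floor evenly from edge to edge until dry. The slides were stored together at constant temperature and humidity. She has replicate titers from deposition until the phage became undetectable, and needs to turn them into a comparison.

The analysis follows from how each count is produced.

A volume V at concentration C delivers N = CV infectious units. When the water evaporates, those units remain on the wetted area A, so the deposit starts at a density D = CV/A. Every later titer measures what can still be recovered in infectious form from that deposit.

The time taken to reach the detection limit depends on the material, the environment and D, since denser deposits stay detectable longer. For two materials receiving equal doses, D₁/D₂ = A₂/A₁. Free drops can cover several times more area on clean glass than on a water-repellent coating, so the coating can seem to preserve virus through geometry alone. In that case, density must be matched before a difference can be assigned to other properties of the material.

Here, however, the liquid covered the same 30 mm² floor on both surfaces. The area ratio is one, and each deposit began at 300,000/30 = 10,000 units/mm². Dose, volume and storage conditions were also shared. The ordinary comparison of decay curves therefore applies, with no adjustment.

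1. Express every titer as infectious units per chamber, and use one detection limit, L, for both surfaces.
2. Leave time zero out of the fit, because its logarithm is undefined. Treat samples without plaques as below the limit, rather than as true zeros.
3. For each surface, fit log titer against log time, allowing curvature. One suitable form is y = a + bx + cx², where y is log₁₀ titer and x is log₁₀ time.
4. Find the x at which the falling curve reaches log₁₀ L within the sampled period. Survival time is 10 raised to that power.
5. Report both times and their ratio with confidence intervals, for example by resampling replicates within each time point and refitting.

A ratio clearly different from one supports a difference between the surfaces at this density and under these storage conditions.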